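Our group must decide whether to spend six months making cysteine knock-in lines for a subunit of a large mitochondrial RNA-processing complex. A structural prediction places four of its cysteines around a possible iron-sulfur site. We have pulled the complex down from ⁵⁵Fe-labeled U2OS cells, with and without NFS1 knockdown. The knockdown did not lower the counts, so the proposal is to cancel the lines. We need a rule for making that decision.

Resin counts combine iron in the complex with iron carried along nonspecifically. Losing a core factor such as NFS1 reduces the first but can inflate the second, because mitochondria accumulate iron that probably aggregates. A real cluster can therefore give flat or higher counts. Decide as follows.

1. Tag a non-ligating subunit and an unrelated mitochondrial protein identically, so background is measurable.
2. Deplete the proposed ligating subunit, plus those of any other clusters. This should spare iron regulation.
3. Transfect on days zero and three, label from day three, induce bait on day four, and harvest on day six.
4. Require similar lysate ⁵⁵Fe per milligram, since unequal loading undermines the comparison.
5. Divide resin counts by input protein, and blot for bait and partners to detect disassembly.
6. If counts exceed background and fall toward it, test RNAi-resistant cysteine mutants. Commit if the wild type rescues and expressed mutants fail.

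Supporting data are sparse and vary among groups, so measure lysate iron and control-resin counts under your own NFS1 knockdown.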